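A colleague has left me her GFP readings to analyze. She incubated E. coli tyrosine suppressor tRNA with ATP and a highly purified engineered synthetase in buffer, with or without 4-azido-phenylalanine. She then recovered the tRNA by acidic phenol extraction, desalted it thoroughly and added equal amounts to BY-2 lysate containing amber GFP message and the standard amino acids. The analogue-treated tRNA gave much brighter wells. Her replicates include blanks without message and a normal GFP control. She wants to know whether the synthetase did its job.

Seeing this azide alongside BY-2 makes me ask where the charging could have happened. When free 4-azido-phenylalanine and this suppressor are together in that lysate, reporter can appear with no engineered enzyme, probably through the plant's synthetases. In that arrangement, I would have to show an increase over a reaction without the added enzyme before giving it any credit.

Her charging took place in a separate tube, however, and the free analogue was removed before the tRNA met the lysate. The plant enzymes never had a supply of it to work with. The only synthetase that did was hers, so I can read the two treatments against each other in the normal way.

I will begin by averaging the blanks and taking that value off all the other readings.

Next, I will look at the tRNA incubated without analogue. It went through the same handling, so its wells account for ordinary readthrough and any charging with natural amino acids in the lysate.

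I will then subtract that signal from the signal for analogue-treated tRNA and check that the difference holds across replicates. If it does, her enzyme charged the tRNA, and the product was usable in translation.

After that, I will divide each corrected signal by the normal GFP value to give relative yields. I will describe them as yields from precharged tRNA. They also depend on recovery and on how much amino acid fell off during handling, so they do not measure catalytic speed.

If she needs direct evidence of the azide in GFP, she can click on a dye or submit the protein for mass spectrometry.

For the question she asked, the existing controls are sufficient. Provided the replicates agree, I will tell her that the synthetase worked and send her the two relative yields with their spread.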